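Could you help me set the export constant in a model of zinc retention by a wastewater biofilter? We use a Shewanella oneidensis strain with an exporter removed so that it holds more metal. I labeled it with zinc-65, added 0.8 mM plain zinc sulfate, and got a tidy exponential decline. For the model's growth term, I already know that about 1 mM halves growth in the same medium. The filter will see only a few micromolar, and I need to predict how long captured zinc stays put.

Your 0.8 mM chase sits almost at the concentration that halves growth. At that dose the cells may be flooded with zinc, which can inhibit them and dilute the label awaiting export. Measured efflux can come out some 40% below that from a tenfold weaker chase, so your model could promise too much retention.

Repeat the assay at 30, 100 and 300 µM alongside the original dose and an unchased sample, keeping tracer far below the lowest chase. Above all, measure total cellular zinc by ICP-MS before and after each treatment. Fit C(t) = C0 × exp(−kt), then plot k against final zinc content. Discard as model inputs any doses where k drops while zinc climbs steeply. They indicate overload, without proving that total export declined.

Weaker chases permit some reuptake, so treat k as net and run a 100 µM EDTA chase for comparison. Carry both estimates into the model, and verify retention at the filter's own zinc level. This slowdown has little documentation across species, so let your series establish whether it occurs.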